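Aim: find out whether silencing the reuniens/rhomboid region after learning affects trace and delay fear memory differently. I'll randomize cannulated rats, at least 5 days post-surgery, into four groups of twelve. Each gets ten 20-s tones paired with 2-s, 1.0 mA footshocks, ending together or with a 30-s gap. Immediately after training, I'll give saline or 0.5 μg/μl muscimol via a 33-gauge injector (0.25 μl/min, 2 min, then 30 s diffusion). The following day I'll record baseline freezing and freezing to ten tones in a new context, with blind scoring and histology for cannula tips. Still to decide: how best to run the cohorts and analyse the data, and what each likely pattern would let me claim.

I wonder first whether handling and infusion could disturb a fresh memory. They could, but saline rats receive both at the same moment, so each drug comparison cancels this. It would matter if it nearly abolished control freezing, which is unlikely after ten strong shocks.

What cancels less neatly is memory strength. Delay freezing may approach ceiling, and trace rats may generalize more, so I would examine baseline and the tone-by-tone course. Muscimol can also spread, so my claim concerns the reuniens/rhomboid region.

I would balance all four groups within each cohort, match session length and infusion timing, and fix placement exclusions beforehand. I would test the drug-by-protocol interaction on tone freezing, with rat as the unit and cohort as a block, analysing baseline and post-tone freezing separately.

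An interaction with a trace deficit would support a greater role in trace consolidation, provided delay controls are off ceiling, and the reverse pattern would implicate delay consolidation. Similar deficits would suggest a shared role, while increased freezing would suggest the region normally restrains fear or, if baseline rises, generalization. No effect would mean no detectable requirement in this window. None of these would address acquisition, since training was drug-free.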